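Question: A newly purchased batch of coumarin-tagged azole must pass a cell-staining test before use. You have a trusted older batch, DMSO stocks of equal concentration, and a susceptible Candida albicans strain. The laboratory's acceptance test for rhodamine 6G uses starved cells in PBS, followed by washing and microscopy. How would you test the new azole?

Model answer: The existing test was built around another substance. An acceptance test is informative only under conditions in which good material succeeds, and those conditions can differ between stains. Copying this one would leave cells dark with either azole batch, so sound stock might be thrown away.

Coumarin-tagged azole labels C. albicans in rich medium, probably because the cells are growing, and supplementing PBS with glucose is no substitute. Dilute an overnight culture 1:50 into YPAD, shake for two hours at 30 °C, and split it. Add each batch at 1 µM for two hours, wash in PBS, and look for comparable endoplasmic reticulum staining. Reject the new batch for dimness only if the old one works alongside it.

Keep exposures equal, and do not give a faint sample extra time. The stain is an active antifungal whose uptake can surge later, probably as it damages membranes, so a late image could flatter poor material.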